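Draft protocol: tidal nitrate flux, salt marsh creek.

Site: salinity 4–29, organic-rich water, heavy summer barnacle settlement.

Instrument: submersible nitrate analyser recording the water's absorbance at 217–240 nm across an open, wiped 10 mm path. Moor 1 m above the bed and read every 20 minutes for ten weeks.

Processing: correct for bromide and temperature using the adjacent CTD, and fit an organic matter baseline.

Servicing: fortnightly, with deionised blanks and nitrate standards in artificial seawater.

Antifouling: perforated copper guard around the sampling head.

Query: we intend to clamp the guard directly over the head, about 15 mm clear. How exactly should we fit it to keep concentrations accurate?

The main optical interferences at this site are bromide and dissolved organic matter, and the processing already addresses both. The guard could add error by releasing copper species that absorb ultraviolet light, by retaining old water, or by obstructing the beam or wiper.

Dissolved copper complexes can absorb in the measurement window, so the scale matters. Assuming a fairly generous release of 50 µg per square centimetre per day into a layer 15 mm deep, copper would accumulate at roughly 0.4 micromolar per minute without any exchange. Even a current of a few centimetres per second should flush an open guard within seconds to tens of seconds, leaving too little to matter at ordinary creek nitrate concentrations. Exchange slows at slack water, but those readings carry little discharge and so contribute little to flux. The same flushing makes nitrate loss at the metal surface and lag behind the tide negligible.

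Blocked perforations would weaken that argument. However, copper discourages barnacles, the wiper clears the windows, and fortnightly visits allow debris to be removed. Nothing described creates a sealed volume in which corrosion products could build up between readings. What remains is ordinary mechanical fitting.

The guard can go over the head at about 15 mm clearance as intended, with good confidence that it will not materially bias the flux. Centre it, with open perforations facing both flood and ebb so that water crosses the optical gap. Secure it with plastic clamps over an insulating sleeve, so that copper touches neither the housing nor other metal, since galvanic contact can promote corrosion or suppress the antifouling action. Before deployment, run a full wiper cycle to confirm that the arm clears the guard throughout its sweep. The planned blanks, standards and servicing can stay as written.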